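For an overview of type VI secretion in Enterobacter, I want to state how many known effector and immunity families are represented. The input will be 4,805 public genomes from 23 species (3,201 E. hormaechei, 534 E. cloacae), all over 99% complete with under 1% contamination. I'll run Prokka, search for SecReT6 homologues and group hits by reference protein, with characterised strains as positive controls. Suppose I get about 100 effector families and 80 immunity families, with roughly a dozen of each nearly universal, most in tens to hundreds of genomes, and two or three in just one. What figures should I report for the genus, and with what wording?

My first thought is that a count across 4,805 genomes admits a family on a single hit, so rare errors can accumulate. Even 1% contamination allows roughly 50 kb of foreign DNA in an Enterobacter assembly, enough to carry an effector and its immunity gene. But that would matter only if much of the total rested on isolated hits. Here just two or three families do, and most recur in tens to hundreds of genomes. I'd inspect the contigs and flanking genes of those singletons, but losing them all would barely move either figure.

Next I wonder what a hit represents. Related reference proteins can split one family into several groups, and a shared Rhs or VgrG region can match without the same toxic domain. Positive controls show that the search finds real effectors, but do not establish that every match is secreted. I'd therefore assign each protein to its best reference, require coverage of the relevant domain, and define family explicitly. The dozen nearly universal groups of each kind could include housekeeping relatives, though conserved secretion loci are also plausible. Even discarding them all would leave roughly 88 and 68, a similar overall picture.

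Finally, two thirds of the genomes are E. hormaechei. That strongly weights prevalence figures, but it cannot inflate the number of families truly present. It mainly means that some in sparsely sampled species may be missed.

So I'd report the figures as found: "Across 4,805 high-quality genomes from 23 Enterobacter species, we detected homologues of approximately 100 known type VI effector families and 80 immunity families, defined by best-matching SecReT6 reference protein. About a dozen of each were nearly universal, and only two or three were confined to one genome." I'd add the search thresholds, database version and species composition, noting that functions are predicted and uncatalogued families are not counted.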